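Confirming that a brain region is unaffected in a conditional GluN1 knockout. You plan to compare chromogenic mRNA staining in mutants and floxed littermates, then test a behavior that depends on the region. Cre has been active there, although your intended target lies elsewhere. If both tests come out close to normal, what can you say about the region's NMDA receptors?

Neither test establishes working receptors. In adult CA1 of one line, with one probe, both look nearly normal while about half the pyramidal neurons lack detectable spontaneous NMDA currents. Mosaic deletion is one untested explanation.

The recommended check, not yet compared with an independent single-cell measure of deletion, is to score individual neurons. Record blind from each relevant layer in several mutants and floxed littermates, at the staining and testing age.

Clamp at −77 mV in magnesium-free solution containing 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288. Once spontaneous events are clear, add 20 µM NBQX. Cells are negative if everything disappears, and positive if slow events remain that 50 µM D-AP5 abolishes.

Before claiming receptor loss, evoke currents in negative cells and controls, with and without NBQX, before D-AP5. Look for an AMPA response lacking the controls' NMDA component.

If many controls are negative, switch to evoked currents. If controls are positive and many mutant cells negative, drop "unaffected" and report that fraction with its confidence interval.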